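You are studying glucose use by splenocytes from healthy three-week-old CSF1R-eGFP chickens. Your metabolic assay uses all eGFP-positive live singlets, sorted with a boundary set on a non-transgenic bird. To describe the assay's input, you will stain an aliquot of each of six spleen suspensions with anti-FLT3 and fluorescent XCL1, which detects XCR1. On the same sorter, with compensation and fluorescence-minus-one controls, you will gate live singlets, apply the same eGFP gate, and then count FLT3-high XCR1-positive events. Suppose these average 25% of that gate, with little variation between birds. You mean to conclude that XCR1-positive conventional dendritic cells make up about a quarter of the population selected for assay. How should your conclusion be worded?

The claim depends on its denominator. Of every 10,000 live eGFP-positive singlets entering the assay, about 2,500 would meet the dendritic cell definition. The reporter also marks other myeloid cells, and some dendritic cells might fall below its boundary, but neither changes that fraction. Cells outside the gate are absent from both the assay and the count, because the suspensions, instrument and boundary are shared.

A staining artefact would have to be large to matter. Even 100 misclassified events in that 10,000 would move the estimate by only one percentage point. Spillover from bright eGFP is addressed by compensation and the fluorescence-minus-one controls. Those controls do not measure nonspecific binding, but dead cells are excluded, and a macrophage would need to bind both XCL1 and enough antibody to appear FLT3-high. That is an unlikely explanation for a quarter of the gate, and the marker pair is appropriate for chicken conventional dendritic cells.

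XCL1 could trigger receptor internalisation or signalling within minutes. However, internalised fluorescent ligand would generally still label the cell, and only a separate aliquot is stained, so the cells used for metabolism never encounter it. Unequal survival during sorting is also a modest concern: a selective loss of one dendritic cell in ten would reduce 25% to about 23%.

Six birds in close agreement adequately support an approximate proportion at this age. Their dendritic cells' share of glucose consumption would depend on uptake per cell, but the proposed sentence claims only composition, which is what was measured.

The conclusion can stand with confidence. Write: "XCR1-positive conventional dendritic cells, identified as FLT3-high, XCL1-binding cells, made up approximately 25% of the live, single, eGFP-positive splenocytes selected for assay (mean of six three-week-old birds)."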